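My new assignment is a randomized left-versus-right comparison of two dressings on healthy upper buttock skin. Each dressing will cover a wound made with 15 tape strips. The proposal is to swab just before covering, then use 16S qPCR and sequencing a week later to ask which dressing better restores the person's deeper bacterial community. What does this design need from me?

Swab DNA from bacteria comes mostly from the outer skin layers, which our tape will remove. Fifteen strips can leave none detectable, so both arms could lack a reference, however well I randomize.

I need baseline patches separate from the wounds. Because results vary by lab, I will pilot our counts by qPCR against swab, tape and extraction blanks. If 10 strips reliably gives signal and 15 doesn't, I will take baselines at 0, 5 and 10 and dress 15-strip wounds. Otherwise, I will try our deepest reliable level as the reference.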